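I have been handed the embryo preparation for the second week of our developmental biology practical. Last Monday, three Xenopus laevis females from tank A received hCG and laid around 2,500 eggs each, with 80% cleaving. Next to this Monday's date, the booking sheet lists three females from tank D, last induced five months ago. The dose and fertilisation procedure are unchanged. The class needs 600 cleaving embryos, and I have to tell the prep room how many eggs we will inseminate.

I will inseminate 600 / 0.80 = 750 eggs, plus our usual spares. I would plan differently if last Monday's frogs were being induced again. After a seven-day gap, females lay about as many eggs, but it is prudent to expect only two-thirds of their earlier cleavage proportion, although that drop is less certain than the steady yield. The tank D animals have had five months of rest, so that allowance does not apply. Last week's 80% is a reasonable estimate, and I will check cleavage early as usual.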